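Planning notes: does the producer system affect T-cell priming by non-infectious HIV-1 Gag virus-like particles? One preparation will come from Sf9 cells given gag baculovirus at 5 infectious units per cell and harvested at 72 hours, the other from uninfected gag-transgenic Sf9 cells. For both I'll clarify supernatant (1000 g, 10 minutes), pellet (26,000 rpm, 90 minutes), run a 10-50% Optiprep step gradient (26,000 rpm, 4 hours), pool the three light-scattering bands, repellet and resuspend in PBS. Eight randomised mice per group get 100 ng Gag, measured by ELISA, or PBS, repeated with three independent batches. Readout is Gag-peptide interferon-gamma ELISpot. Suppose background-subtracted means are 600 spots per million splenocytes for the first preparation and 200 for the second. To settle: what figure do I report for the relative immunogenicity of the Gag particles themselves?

Suppose the threefold difference repeats across all three batches, the PBS mice are blank and the Gag doses match, yet the conclusion is wrong. The cause would have to be something that accompanies one preparation consistently and is invisible to a Gag ELISA. The purification is the place to look.

Infected Sf9 cultures at 72 hours contain abundant budded baculovirus, roughly 10^8 infectious units per millilitre. These enveloped virions survive the low-speed clarification, pellet with the VLPs and overlap them in density on Optiprep. Pooling three bands gives up much of whatever separation occurred. The transgenic preparation contains no baculovirus.

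Baculovirus does not replicate in mice, but its DNA stimulates innate sensors, including TLR9, inducing type I interferon and enhancing T-cell priming against co-delivered antigen. Substantial carryover is likely here, and an adjuvant effect could plausibly account for the whole difference. The extra spots would be truly Gag-specific, so peptide specificity and background subtraction would not expose it, and independent batches would simply reproduce it.

No figure for the Gag particles themselves can therefore be reported. The ratio of 600 to 200 describes the whole preparations at equal Gag dose, with baculovirus adjuvanticity the likeliest explanation, and the intrinsic ratio could be near one. To estimate it, measure carryover by plaque assay and genome qPCR, then add a group given transgenic VLPs spiked with a matching amount of similarly purified Gag-free baculovirus. A response near 600 would show that the contaminant suffices to explain the gap.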